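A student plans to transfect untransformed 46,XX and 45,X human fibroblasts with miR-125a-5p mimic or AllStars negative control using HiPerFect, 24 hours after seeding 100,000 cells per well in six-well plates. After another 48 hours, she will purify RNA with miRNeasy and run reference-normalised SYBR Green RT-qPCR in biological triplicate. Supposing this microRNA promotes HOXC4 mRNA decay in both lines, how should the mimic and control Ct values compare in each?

I first ask what separates mimic wells from control wells besides the microRNA sequence. Both receive lipid and a small RNA duplex, so general transfection stress should largely cancel. Each line also has its own control, which removes baseline differences in HOXC4 or reference expression between karyotypes.

Delivery would not cancel in the same way, because poor uptake in one line would shrink its response and could resemble a karyotype effect. However, erasing the response would require most cells to receive almost no active mimic. Short duplexes enter fibroblasts much more readily than plasmids, HiPerFect is designed for them, and these cultures should be subconfluent. Modest differences in uptake are plausible, but they would alter the size of the shift without changing its direction. Normalisation would also mislead if the mimic lowered the reference transcript about as much as HOXC4, but I see nothing here to suggest that.

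I therefore expect a higher HOXC4 Ct with mimic than with AllStars in both lines, with essentially unchanged reference Ct values at equal input. The ΔΔCt, mimic minus control, should be positive, giving relative expression below one. As a rough guide, a 30 to 50% reduction would add 0.5 to 1 cycle, although the two shifts need not be equal.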